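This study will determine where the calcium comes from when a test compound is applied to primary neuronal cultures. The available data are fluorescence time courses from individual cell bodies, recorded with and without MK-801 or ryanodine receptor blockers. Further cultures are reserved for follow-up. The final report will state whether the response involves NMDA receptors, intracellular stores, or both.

Somatic data will not be used to exclude influx, because a store-dependent, MK-801-insensitive somatic rise can coexist with substantial NMDA receptor entry, probably in neurites. We will analyze somata, neurites, and total cellular area separately at several concentrations. Since the neurite location is only inferred, every negative result will be checked by ten-minute ⁴⁵Ca uptake. Within each assay, fractional block will equal 1 − (compound with blocker − blocker alone)/(compound − vehicle). Evoked uptake blocked by MK-801 will indicate receptor involvement, direct or indirect, whatever the somata show.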